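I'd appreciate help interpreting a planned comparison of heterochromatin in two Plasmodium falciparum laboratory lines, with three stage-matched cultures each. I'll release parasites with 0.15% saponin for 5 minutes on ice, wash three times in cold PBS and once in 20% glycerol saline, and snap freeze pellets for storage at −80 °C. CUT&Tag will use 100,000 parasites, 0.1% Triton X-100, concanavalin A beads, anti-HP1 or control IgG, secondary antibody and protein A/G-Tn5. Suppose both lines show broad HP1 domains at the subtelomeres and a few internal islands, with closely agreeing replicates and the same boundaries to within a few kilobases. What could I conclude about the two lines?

The detail that stands out is that these parasites are frozen without fixation, so HP1 has to stay on chromatin through thawing and permeabilisation. Could that distort the map? The glycerol wash and snap freezing should limit damage, and HP1 bound across long arrays of H3K9me3 nucleosomes is a comparatively forgiving target. Serious loss or chromatin damage would produce weak, patchy or diffuse signal, poor agreement between replicates and little enrichment over IgG. It would hardly create matching boundaries in six cultures. Broad subtelomeric domains with a few internal islands are also just what is expected in P. falciparum, where HP1 covers var, rifin and stevor genes, internal var clusters and loci such as ap2-g. Any modest loss of signal would be shared by both lines and would leave those positions intact, so freezing gives no reason to doubt this result.

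With the domains standing clear of the IgG background, you could conclude that the two lines have essentially the same HP1-marked heterochromatin organisation at the stage sampled. Across the regions you can map reliably, neither has gained or lost a domain, or expanded or contracted one by more than a few kilobases. That is a population-level statement about where heterochromatin lies, and it is compatible with the lines expressing different individual var genes. Report the shared domain coordinates, replicate agreement and size of the boundary differences as your evidence that the overall landscape is conserved.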